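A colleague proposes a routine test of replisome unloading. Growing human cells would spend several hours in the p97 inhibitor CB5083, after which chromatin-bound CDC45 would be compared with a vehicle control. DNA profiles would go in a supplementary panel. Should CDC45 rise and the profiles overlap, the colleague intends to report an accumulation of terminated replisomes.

The proposal needs a control that shows cells moving. Overlapping profiles are exactly what six hours of 5 µM CB5083 produces in asynchronous human cultures, despite reduced synthesis and a severe S-phase delay. The drug does raise bound CDC45, but forks that have yet to finish are a likely part of that signal.

The main revision is to mark replicating cells before treatment. Incubate parallel dishes in 10 µM EdU for 20–30 minutes, wash, and apply inhibitor or vehicle. Take samples at the start, at the CDC45 endpoint, and near eight hours, when controls finish replication. Among EdU-positive cells that remain undivided, subtract the G1 peak from the mean DNA signal and divide by the G1-to-G2 peak distance. Compare how much that value grows in each condition.

In other dishes, add a closing 20-minute EdU pulse and a phospho-histone H3 count, expecting both readouts to drop.

The experiment should go ahead with these additions, and its conclusion should state the measured delay alongside the retention, without calling all the retained replisomes terminated.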